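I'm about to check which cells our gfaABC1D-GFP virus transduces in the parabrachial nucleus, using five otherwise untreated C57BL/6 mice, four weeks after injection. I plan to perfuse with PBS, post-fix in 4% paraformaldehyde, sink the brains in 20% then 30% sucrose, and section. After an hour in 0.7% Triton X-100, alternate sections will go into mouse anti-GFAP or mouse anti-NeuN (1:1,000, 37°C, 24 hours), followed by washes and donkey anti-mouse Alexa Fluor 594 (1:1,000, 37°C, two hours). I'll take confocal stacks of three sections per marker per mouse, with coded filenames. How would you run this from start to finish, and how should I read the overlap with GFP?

Your cells lose oxygen during the PBS flush and remain unfixed until formaldehyde diffuses in. They may swell, but they cannot change identity or make appreciable new GFP in that time. Prompt immersion preserves what you need, although following PBS with fixative perfusion gives crisper processes.

The secondary could bind endogenous mouse IgG, but it would need to mimic neuronal nuclei or astrocytic filaments to mislead you. Perfusion removes most IgG, and the barrier should have resealed by four weeks. Expect at most some vascular or needle-track staining, which a no-primary section will reveal.

I would run it essentially as planned. Flush briefly with cold PBS, fix overnight at 4°C, sink in each sucrose solution, and cut at about 30 μm. Permeabilise, block in 5% donkey serum, apply your antibodies with thorough washes, and add DAPI. Image the channels sequentially, score GFP-positive cell bodies in individual optical planes, and report percentages per mouse. GFP surrounding a NeuN-negative nucleus and continuous with GFAP filaments indicates an astrocyte, whereas GFP filling a NeuN-positive soma indicates neuronal expression. Expect mostly astrocytes with little NeuN overlap. GFAP misses some astrocytes and most fine processes, so GFAP-negative GFP alone does not imply neurons.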